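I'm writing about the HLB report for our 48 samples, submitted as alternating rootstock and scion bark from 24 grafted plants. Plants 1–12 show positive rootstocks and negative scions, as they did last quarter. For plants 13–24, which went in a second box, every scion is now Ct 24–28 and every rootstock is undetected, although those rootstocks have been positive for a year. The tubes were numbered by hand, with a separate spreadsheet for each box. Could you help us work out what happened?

The rootstock and scion identities were most likely reversed in the second box, since twelve plants would hardly all flip together. Either the spreadsheet lists each pair in the opposite order, or the numbering slipped by one, at collection or in the lab.

1. Compare that box's tubes with its spreadsheet and the lab's plate map, especially the first and last entries. An offset should leave a missing or extra entry.
2. Resample both tissues from three affected plants, labelling tubes with plant number and tissue. Positive rootstocks and negative scions would confirm a mix-up.
3. If the records pinpoint the error, request a corrected report. Otherwise, resample all twelve rather than simply swapping the results.

Meanwhile, put results for plants 13–24 on hold. Next time, use one spreadsheet and printed labels such as 13-R and 13-S.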